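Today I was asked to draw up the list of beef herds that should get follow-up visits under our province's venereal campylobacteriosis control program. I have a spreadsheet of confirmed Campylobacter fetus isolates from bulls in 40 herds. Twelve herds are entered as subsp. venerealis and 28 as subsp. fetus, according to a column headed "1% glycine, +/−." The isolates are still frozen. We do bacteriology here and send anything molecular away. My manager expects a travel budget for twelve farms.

My list depends on whether those 28 herds can really be left off. Their isolates were named for growing at 1% glycine, yet venerealis can tolerate up to 1.1%. Budgeting for twelve could leave infected bulls in service. Errors in the opposite direction are less common, so the twelve stay on, and the 28 become "subspecies undetermined; venerealis not excluded."

Genetic typing of everything would be best. If I can't get that, I'll proceed as follows.

1. I'll make blood agar with 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine (w/v). Each 0.1% is just 1 g/L, so I must calculate on the final volume, including blood.
2. I'll revive the isolates, adjust each to McFarland 1, and incubate duplicate plates microaerobically at 36–37°C for about three days.
3. I'll include genetically typed fetus, classical venerealis and intermedius controls. The cutoff rests on little evidence and this series is unvalidated, so I'll accept a run only if all three grow without glycine and fetus alone grows above 1.1%.
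4. I'll record each isolate's highest concentration with clear growth. This is the deciding reading, because nothing keeps the name fetus without exceeding 1.1%.
5. I'll test H2S production in cysteine medium and selenite reduction. Two positives with growth above 1.1% mean presumptive fetus. Without that growth, two positives suggest intermedius and two negatives suggest classical venerealis. Borderline results and other patterns get repeated or referred.
6. I'll report the concentrations used and send every presumptive venerealis, plus anything affecting breeding certification, for genetic confirmation. ISCfe1 indicates venerealis, and tcyB is retained in intermedius but deleted in classical strains. Rare exceptions need genome phylogeny.

I'll tell my manager that twelve is a provisional figure. The budget must also cover every herd whose isolate is reclassified, with a reserve for any that remain unresolved.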